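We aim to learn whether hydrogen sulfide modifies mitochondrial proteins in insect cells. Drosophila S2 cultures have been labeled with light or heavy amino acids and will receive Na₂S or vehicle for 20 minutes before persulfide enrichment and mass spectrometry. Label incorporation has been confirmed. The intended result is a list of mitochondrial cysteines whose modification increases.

Enriched peptides come from existing persulfides as well as new ones, so a long list can appear even when a brief pulse induces almost nothing. We will therefore first compare both Na₂S and a polysulfide control (200 μM Na₂S₄, 30 minutes) with vehicle, normalizing to non-cysteine input peptides.

If only polysulfide shifts the ratios, we will report no detectable sulfide induction and pilot other doses and durations. If neither does, we will troubleshoot. Mammalian findings conflict for untested reasons, with 1 to 24 hours of sulfide sometimes raising total persulfidation, so we will also measure totals in identically treated S2 cells.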